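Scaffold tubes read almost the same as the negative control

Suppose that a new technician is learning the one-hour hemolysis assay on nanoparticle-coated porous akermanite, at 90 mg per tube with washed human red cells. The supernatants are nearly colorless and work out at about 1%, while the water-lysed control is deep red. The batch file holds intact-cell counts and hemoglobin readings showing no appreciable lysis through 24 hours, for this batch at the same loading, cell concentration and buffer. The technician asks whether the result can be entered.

A low value is the expected result here, and it can be entered after the ordinary review of the run. One-hour readings on akermanite cause trouble when they are the only grounds for calling a scaffold non-hemolytic or for saying that coatings perform alike, because many cells can lyse over the rest of the day. In this case, the batch file already shows that the cells stay intact through 24 hours with these scaffolds under these conditions. The technician's reading agrees with that record, and no longer incubation is needed.

Go through the routine steps together to complete the worksheet.

1. Confirm that the three replicate tubes each held 90 mg of scaffold, covered by equal volumes of one red cell suspension in sterile isotonic buffer. Equal exposure lets you average the replicates.

2. Confirm that the untreated negative, the water-lysed positive and the cell-free scaffold blanks spent the same hour at 37 °C as the samples. A pale negative and a deep red positive show that the cells were sound and that released hemoglobin could be detected.

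3. See that the cells were pelleted, that the supernatant was centrifuged again to remove ceramic particles, and that its pH was written down.

4. For every tube, take the absorbance at 541 nm less the absorbance at 700 nm. Remove the matching blank to obtain the corrected value, A.

5. Apply the formula hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative), and take the mean of the replicates. Samples that sit just above the negative will give a small percentage, as they should.

6. Compare the mean with the conventional limits, under which a value no greater than 2% is non-hemolytic and one beyond 5% is hemolytic.

Enter the result as "about 1% hemolysis at one hour, non-hemolytic", cite the batch file for the 24-hour behavior, and sign off the run.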